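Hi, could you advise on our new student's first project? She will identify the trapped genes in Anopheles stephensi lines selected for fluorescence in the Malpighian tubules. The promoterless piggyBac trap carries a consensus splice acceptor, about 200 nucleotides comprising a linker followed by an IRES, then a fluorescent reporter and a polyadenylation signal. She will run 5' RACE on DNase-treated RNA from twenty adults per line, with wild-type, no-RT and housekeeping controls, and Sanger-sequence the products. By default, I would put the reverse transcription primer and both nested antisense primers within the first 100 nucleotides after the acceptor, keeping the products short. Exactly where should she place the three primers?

I need the primers to sit in sequence that the fluorescent transcript is sure to contain. If splicing uses the intended acceptor, the first 100 nucleotides qualify. Abundance seems manageable: even if tubules supply only about one percent of whole-body RNA, a message that gives visible fluorescence should be within reach of nested PCR. DNase and the planned controls cover genomic DNA and nonspecific products.

But these lines were selected for fluorescence, which only guarantees that the reporter is translated. I don't know which IRES this is, though I recall that the usual mammalian viral ones work poorly in insects. If it is weak here, correctly spliced messages will be dim. A message spliced to a cryptic acceptor near the reporter, joining it in frame to a host exon, could be much brighter. Such events could be rare among insertions yet common among the selected lines, and they would remove the proposed primer sites. She would then get nothing, or a minor transcript, while her housekeeping control looked perfect.

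What would moving into the reporter cost? It adds roughly 200 to 300 nucleotides to each product, which is small beside the kilobase or more that reverse transcription and PCR routinely handle. The IRES may be structured, but a thermostable reverse transcriptase at about 55 °C should cross so short a stretch. The intended junction would lie about 300 bases into a Sanger read, in good sequence, with several hundred left for identifying the host exon. With the default placement, it could fall within the unreadable first few dozen bases.

I can't say how often the linker is skipped, but the risk of missing those lines outweighs the slight benefit of shorter products. I would put all three antisense primers in the reporter coding sequence. Counting from its start codon, the reverse transcription primer goes at about 250 to 275, the outer PCR primer at 160 to 185, and the inner primer, also used for sequencing, at 80 to 105.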